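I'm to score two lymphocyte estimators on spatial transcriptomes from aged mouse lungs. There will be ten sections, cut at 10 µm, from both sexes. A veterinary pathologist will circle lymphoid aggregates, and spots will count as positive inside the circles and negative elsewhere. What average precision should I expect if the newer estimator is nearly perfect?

My negatives will come from someone saying nothing. Whenever a reference records only what an observer noticed, anything overlooked is entered as absent, and a detector is charged for finding it.

Here an uncircled aggregate would become a patch of false positives. If only half the truly positive spots were circled, even a perfect estimator would score about 0.5, and a weaker one might beat it. Pathologists' outlines can omit whole dense infiltrates in breast tumours. In mouse lung that is only a suspicion, so I need to check before promising a score.

I'll pool the uncircled spots that either estimator rates unusually high, then add as many random spots and some circled ones. A second pathologist will grade shuffled, spot-sized crops from 1 to 3, blind to group and prediction. If the candidates exceed the random spots on a one-sided rank-sum test and resemble the circled ones, I'll correct the reviewed labels and see whether the ranking holds.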